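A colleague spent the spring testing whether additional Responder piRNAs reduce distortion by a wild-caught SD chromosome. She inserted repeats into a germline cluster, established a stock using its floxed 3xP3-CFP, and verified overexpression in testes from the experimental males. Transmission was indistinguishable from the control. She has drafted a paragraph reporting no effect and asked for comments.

Most people would first enlarge the crosses, but that cannot reveal whether CFP's strong promoter renders the overexpressed RNAs ineffective. Evidence for such masking is slim, yet the check is inexpensive. She should excise CFP with Cre, breed out Cre, confirm marker loss and repeat retention by PCR, and repeat both assays alongside matched parental and marked controls. Her conclusion should follow the excised allele. Elevating piRNAs from Responder's own locus would add corroboration, though removing Kipferl counts only after replicate libraries establish that elevation in her test genotype's testes.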